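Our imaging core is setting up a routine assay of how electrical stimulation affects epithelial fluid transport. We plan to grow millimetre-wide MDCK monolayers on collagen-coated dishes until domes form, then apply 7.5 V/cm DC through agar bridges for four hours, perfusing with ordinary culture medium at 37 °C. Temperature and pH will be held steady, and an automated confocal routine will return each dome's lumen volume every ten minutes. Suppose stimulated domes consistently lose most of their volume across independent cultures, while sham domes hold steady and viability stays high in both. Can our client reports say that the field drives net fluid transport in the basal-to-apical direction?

Let's draw the geometry first. MDCK cells on a dish face the medium with their apical surfaces and pump salt and water toward the substrate. A dome is therefore a pressurized pocket of basal fluid, and its volume reflects inward pumping minus whatever escapes. Basal-to-apical transport would shrink it, so the proposed direction is at least consistent with the result.

We can set several artefacts aside. Agar bridges and perfusion keep electrode products away, temperature and pH are controlled, and steady shams argue against imaging damage or spontaneous collapse. With high viability and independent cultures, we can reasonably attribute the shrinkage to the field acting on living tissue.

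Now suppose the field loosens tight junctions. The dome's own pressure would push fluid out, even with the cells still pumping in their usual direction. That flow would be basal-to-apical, but the field would only have opened a leak, and the flow would stop once the pressure was spent. Suppose instead that the field just inhibits pumping. The existing leak would then empty the dome. Neither possibility requires any cell death, so viability cannot exclude them.

Can we at least say the fluid crossed the epithelium? Fields of a few volts per centimetre make MDCK sheets migrate and rearrange their adhesions. In a monolayer only millimetres wide, that could let fluid spread beneath the sheet and escape at a free edge. Our routine returns only dome volume, so it cannot distinguish that route from passage across the cells. Even smooth shrinkage would fit a slow leak, and replication would reproduce any of these mechanisms equally well.

There is thus a substantial risk of presenting passive drainage as field-driven transport. We should report the result as “electrical stimulation reduces dome volume,” and state that the assay does not determine the route or mechanism of fluid loss.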